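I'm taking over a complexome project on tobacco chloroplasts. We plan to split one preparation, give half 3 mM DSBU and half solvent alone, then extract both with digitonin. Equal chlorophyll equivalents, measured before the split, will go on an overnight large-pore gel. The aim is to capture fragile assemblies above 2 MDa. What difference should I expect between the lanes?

It's tempting to expect more large material after stabilisation. But each lane reflects both what survives and what dissolves, and we are toughening the sample ahead of the dissolving step. A gain in survival can be swamped by a loss in release.

Which effect wins has to be learned by experiment. In Arabidopsis chloroplasts the loss wins: digitonin extracts less as DSBU increases, probably because the thylakoids get stitched together. My guess, then, is a weaker treated lane in tobacco, which I might misread as failed cross-linking. I wouldn't count on dodecyl maltoside either, as it brings out little above 2 MDa from linked Arabidopsis material.

I'll add samples in which the links do the holding and SDS does the extracting. That means 1 mM DSBU, then 1% SDS for 20 minutes at room temperature and a two-minute spin at 20,000 × g. They'll run beside a solvent-only SDS control on a separate large-pore gel, free of Coomassie, with 0.1% SDS at the cathode. SDS lanes can stain deceptively faintly, so I'll compare detergents by high-mass MS intensity and cross-link counts.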